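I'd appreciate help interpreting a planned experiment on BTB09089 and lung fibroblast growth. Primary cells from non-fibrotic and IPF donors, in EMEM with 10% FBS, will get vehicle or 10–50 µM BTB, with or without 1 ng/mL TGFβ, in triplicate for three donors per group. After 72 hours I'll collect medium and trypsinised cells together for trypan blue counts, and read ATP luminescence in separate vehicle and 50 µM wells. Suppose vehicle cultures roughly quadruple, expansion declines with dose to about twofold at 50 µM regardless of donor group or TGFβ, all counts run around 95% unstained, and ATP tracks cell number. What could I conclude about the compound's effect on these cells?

A lower cell yield can reflect slower division or more death, so the first question is whether 50 µM BTB is simply killing fibroblasts. To halve the final yield, killing would have to be substantial, and you would expect stained cells to accumulate as the dose rose. You are collecting the medium, so detached cells are included, yet viability stays around 95%, just as with vehicle. Trypan blue misses cells that have disintegrated, but loss on that scale with no increase in dead cells at any dose is unlikely. ATP tracking cell number also indicates that the remaining cells are not energetically failing.

Fourfold expansion is two doublings in 72 hours and twofold is one, so the average doubling time lengthens from roughly 36 to 72 hours.

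You could conclude that BTB09089 slows lung fibroblast proliferation dose-dependently without appreciable cytotoxicity over 72 hours, roughly halving the growth rate at 50 µM in both non-fibrotic and IPF cells, with or without TGFβ.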